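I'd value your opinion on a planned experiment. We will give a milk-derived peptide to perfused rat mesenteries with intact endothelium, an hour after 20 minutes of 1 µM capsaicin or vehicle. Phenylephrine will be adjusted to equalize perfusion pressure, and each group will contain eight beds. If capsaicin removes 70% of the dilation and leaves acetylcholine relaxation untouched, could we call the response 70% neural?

Unequal starting tone is the usual objection, but your pressure matching answers it. The harder problem is turning a drug-induced loss into one pathway's share. When pathways are linked, disabling one changes its partners, and the difference contains them all. In dendrites, for example, blockers of one calcium channel type also shrink the voltage spike that opens other types, probably exaggerating the blocked channel's contribution.

For you, the linked partner is endothelial nitric oxide (NO). Because it also promotes dilation, your figure could be too high, and even a peptide that ignores nerves could appear largely neural.

Capsaicin makes sensory nerves discharge calcitonin gene-related peptide, which leaves stimulated NO production almost absent an hour later. Prostanoids fill the gap, so untouched acetylcholine relaxation gives no reassurance.

Establish your peptide's NO dependence by testing it in 10 µM indomethacin, with and without 100 µM nitro-L-arginine for at least 45 minutes. Then compare capsaicin with vehicle under both inhibitors, at matched tone. A surviving difference supports a neural component. If it vanishes, NO loss could explain your result, although nerves and NO might act in series. Until then, write "capsaicin-sensitive", and state that either sensory nerves or endothelial NO could be responsible.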